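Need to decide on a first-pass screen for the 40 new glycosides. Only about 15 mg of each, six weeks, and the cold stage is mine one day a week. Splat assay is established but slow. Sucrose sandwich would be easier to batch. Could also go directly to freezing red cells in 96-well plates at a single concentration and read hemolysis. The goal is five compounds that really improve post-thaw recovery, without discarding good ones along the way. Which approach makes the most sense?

Go directly to red cells, because recovery is your goal and ice inhibition predicts it imperfectly. Use two concentrations, though, perhaps 5 and 30 mM, since a useful compound can look inactive or harmful at too low or too high a dose. At around 300 g/mol, triplicate 50 µL wells with matching unfrozen controls consume about 3 mg.

Spend week one adjusting glycerol, starting near 15%, until controls give 30 to 50% recovery. Give every well ten minutes at room temperature before cooling, staggering plates to equalize exposure. Cold or skipped incubation can make a good glycoside harmful, perhaps by limiting uptake. Avoid edge wells, and include vehicle, a known inhibitor and complete lysis controls on every plate. Read supernatants at 540 nm, then repeat with a second donor. The best timing may vary by compound, so retry doubtful ones at 5 and 30 minutes.

Confirm the best ten in tubes, including deglycerolization, and reserve splat days for those and any borderline compounds. If plates remain noisy, switch to PCR strips for more even thawing. The sucrose sandwich is the better first pass only if neither format is reproducible.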